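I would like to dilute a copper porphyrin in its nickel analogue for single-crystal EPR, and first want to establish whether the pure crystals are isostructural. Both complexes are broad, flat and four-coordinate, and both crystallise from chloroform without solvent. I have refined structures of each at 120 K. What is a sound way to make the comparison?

An axial ligand on just one metal would be the obvious obstacle, but both are four-coordinate. The subtler difficulty is that you need every site to correspond, while similarity searches can pass on only some. Whatever falls outside the matched portion goes unscored, so the error runs towards sameness. Your plates could form identical sheets with the intervening ones tilted differently, and you would expect the wrong set of molecular orientations in the host.

With organic crystals, XPac sometimes builds a 3-D construct from every other molecule. Mercury would show the neighbours left out, but for flat molecules its standard 15 can lie in a single double layer, concealing different stacking. I can't say that your porphyrins will do either, though their shape is reason to check.

Select equivalent macrocycle atoms in XPac, keep the default tolerances, and inspect the construct for gaps. Next overlay 20 to 30 molecules in Mercury, favouring 30, with molecular differences allowed and limits of 20% on distances and 20° on angles. Rotate the overlay to make sure that it spans more than a double layer, adding molecules if necessary, and record the count with the RMSD. Accept the crystals as isostructural only with no gaps in the construct and no unmatched molecule in the cluster.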